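Foxl2 present, Sox9 absent: this staining pattern is used to recognise ovarian granulosa cells in fetal mice. During sex reversal, however, a separate supporting-like population expands and shows the same pattern. Staining for another protein, Pax8, should help to expose it, although the counts remain provisional without expression profiling.

The general difficulty is that a rule which picks out one population in familiar material can pick out several in new material. Whatever is then measured belongs to the mixture.

**Exercise**

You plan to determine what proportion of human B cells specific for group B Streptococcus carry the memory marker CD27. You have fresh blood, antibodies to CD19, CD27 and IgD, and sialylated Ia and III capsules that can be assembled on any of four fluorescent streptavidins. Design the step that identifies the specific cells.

**Solution**

The denominator rests on a staining rule, so any outsiders meeting it will contribute their own phenotype. Capsule binding corresponds to the Foxl2 rule. The supporting-like cells correspond to additional B cells that bind several serotypes, probably through Siglecs, a family of sialic acid receptors. The CD27 percentage will be pulled towards theirs. If they are mostly naive, you will underestimate memory.

An extra lineage stain won't rescue this case, because the outsiders really are B cells and escape a dump channel. They also pass streptavidin-decoy and dual-colour gates.

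Instead, stain the surface markers, wash, and pre-block with anti-Siglec-9 at 10 µg/mL. Add the multimers for 30 minutes on ice, using two colours for Ia and the other two for III. Measure CD27 only on cells positive for one complete pair and negative for both remaining colours.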